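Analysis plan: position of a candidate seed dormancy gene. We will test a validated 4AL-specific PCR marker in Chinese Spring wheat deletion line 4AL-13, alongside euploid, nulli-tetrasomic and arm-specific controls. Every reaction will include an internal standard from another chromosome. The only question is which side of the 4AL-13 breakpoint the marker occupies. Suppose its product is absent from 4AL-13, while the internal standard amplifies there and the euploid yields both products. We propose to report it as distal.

The known difficulty with 4AL-13 concerns positive results. The line retains some sequence from near the tip of the long arm, so a product can come from a distal locus and be mistaken for evidence of a proximal one. A proximal call therefore needs support from the lines broken more distally.

The outcome specified here is an absence. An extra retained fragment can add a signal, but it cannot remove one, so it offers no competing explanation for the missing product. Amplification of the internal standard shows that the 4AL-13 DNA and reaction are working, and the euploid product shows that the assay detects its target. The ordinary reading holds: the marker lies in material that the line has lost.

The misordering of other 4AL breakpoints does not affect this conclusion, because we are placing the marker relative to one break and claiming no finer interval. No further deletion lines are needed for that purpose. Given this outcome, the marker will be reported as distal to the 4AL-13 breakpoint.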